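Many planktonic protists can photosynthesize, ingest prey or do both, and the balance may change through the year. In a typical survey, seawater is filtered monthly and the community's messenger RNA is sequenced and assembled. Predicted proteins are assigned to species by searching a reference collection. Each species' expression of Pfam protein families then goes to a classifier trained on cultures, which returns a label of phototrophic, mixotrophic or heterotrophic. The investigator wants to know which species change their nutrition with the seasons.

The classifier sees only those transcripts that resembled the reference closely enough to enter a species bin. Genes absent from the reference can therefore look silent, which probably explains why changing databases can create or erase a seasonal switch. Accuracy on cultures says nothing about this, because cultures need no binning.

Bin the proteins twice, for example against EukProt and PhyloDB, with identical search settings. Build a Pfam profile for every species, sample and database. Retain the model's features, enter zeros for missing ones, and apply the training scaler. Classify only profiles that meet the model's completeness rule, and plot the two series together. A switch found in just one is unresolved.

Next, sum each bin's transcripts per million by KEGG pathway. Follow photosynthesis and carbon fixation against digestion, fatty acid degradation and autophagy, remembering that phototrophs also use catabolic pathways. Report a predicted shift only when both databases and these pathways support it. Confirmation requires feeding measurements.

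The evidence for such reversals is narrow, so their frequency and the better database remain unknown.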